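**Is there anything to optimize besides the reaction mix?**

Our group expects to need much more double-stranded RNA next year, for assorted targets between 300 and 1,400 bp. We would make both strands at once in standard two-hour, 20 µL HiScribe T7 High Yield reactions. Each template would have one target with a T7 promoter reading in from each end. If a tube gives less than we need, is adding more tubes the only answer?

Change the template first. Under those conditions and across your size range, two promoters facing outward, each with its own target copy, make about three to seven times as much duplex as your inward-facing pair. The reason is still unsettled.

From left to right, clone three leftward-stopping terminators (T7, rrnB T1, T7), the target, a leftward T7 promoter, a 225 bp spacer, a rightward T7 promoter, the target again and three rightward-stopping terminators. Keep both copies in the same orientation so that their transcripts are complementary.

Confirm both copies, cut the plasmid in its backbone, and transcribe 250 fmol per 20 µL for two hours at 37°C. Follow with 2 U of TURBO DNase for 20 minutes at 37°C, trim single-stranded tails with RNase T1, purify and inspect a native gel.

For production inside E. coli HT115(DE3), keep inward-facing promoters, which do as well or up to about twice as well there at your lengths. For your kit reactions, rebuild every template that cannot meet demand.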